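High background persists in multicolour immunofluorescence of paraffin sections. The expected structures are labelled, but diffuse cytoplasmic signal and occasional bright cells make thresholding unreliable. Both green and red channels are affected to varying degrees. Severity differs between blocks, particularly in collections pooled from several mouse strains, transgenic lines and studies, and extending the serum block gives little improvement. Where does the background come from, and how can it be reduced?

Most of this is probably autofluorescence, which varies with fixation and ignores serum blocking. Compare retrieved antibody-free and secondary-only sections from good and bad blocks.

- Antibody-free signal in both channels suggests fixative fluorescence, red cells or lipofuscin. Apply TrueBlack or 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes (Sudan Black can add far-red background).
- Antibody-free signal mainly in one channel, following genotype, suggests a reporter such as mKate2 surviving processing. Check each block's records and avoid that channel.
- Signal appearing with secondary alone suggests endogenous mouse IgG, including plasma cells. Use Fab blocking and cross-adsorbed secondaries.
- If both controls are clean, titrate the primaries.

Put the weakest marker in far-red, and use DAB for blocks that remain unmanageable.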